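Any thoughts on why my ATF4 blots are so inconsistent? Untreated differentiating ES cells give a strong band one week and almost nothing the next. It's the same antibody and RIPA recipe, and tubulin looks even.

Most likely the ATF4 really is varying, because it responds within an hour or two to the state of the culture. Spent medium, high density and ageing glutamine can all induce it, while a recent feed can lower it. Fix the seeding density and day of differentiation, and always harvest at the same interval after feeding, say four hours, with medium of similar age.

The next suspect is harvesting. ATF4 has a half-life of under an hour, so it can disappear while tubulin stays perfectly even, and leaving cells in PBS or trypsin can disturb it too. Take one plate at a time, rinse once with cold PBS and lyse on ice with fresh protease inhibitors. It is also nuclear, so sonicate before spinning, or you may lose a variable amount in the pellet.

To tell these from a blotting problem, rerun an old strong lysate and an old weak one on the same gel. If the difference persists, it arose in the culture or lysis. If it vanishes, look at transfer and reused antibody. Should controlled feeding not settle it, lyse directly in hot SDS sample buffer.

It's worth making single-use aliquots of a positive control, such as cells given 2 µg/ml tunicamycin for four hours. Running it on every gel also identifies the right band, at around 50 kDa.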